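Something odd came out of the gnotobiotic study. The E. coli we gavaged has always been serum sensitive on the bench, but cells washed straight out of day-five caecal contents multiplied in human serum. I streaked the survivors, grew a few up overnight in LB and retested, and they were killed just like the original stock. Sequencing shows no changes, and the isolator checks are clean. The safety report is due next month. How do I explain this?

The likeliest explanation is reversible serum resistance that growth in LB hides. E. coli adjusts its capsule, LPS and outer membrane to its surroundings, and a night in LB would erase those changes. Cells from the gut can behave more like cultures in glucose minimal medium, where some strains become resistant. That fits your retest and sequencing, but you still need to exclude carried-over caecal material, which can consume or degrade complement, or shelter cells in clumps.

I would run these together, using one serum pool, matched inocula and counts at zero, one and three hours:

1. Grow the stock in LB and in M9 with 0.4% glucose (no yeast extract or casamino acids) to the same phase, wash, and test promptly. Resistance after M9 shows that the strain can do this without any caecal material.
2. Repeat with fresh, uncultured caecal cells from several mice, alongside both cultures, in active and heat-inactivated serum. This measures the size and consistency of the effect.
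3. Mix LB-grown cells into germ-free caecal contents on ice, then wash and test them identically. Protection here points to carryover.
4. Add a distinguishable serum-sensitive strain to the tube containing the caecal cells. If it dies while they grow, complement is working and the protection belongs to the cells.
5. Clean the caecal cells by a slow spin and density gradient, and check for clumps under the microscope. Resistance that survives this argues against shielding by debris.
6. Retest after one, two and four hours in LB. Loss over a few generations supports adaptation, although a host coating would also dilute out.

If you have no mice left, M9 is the simplest substitute, and growth in sterile germ-free caecal extract under anaerobic conditions is another. Neither fully reproduces the gut, so a negative result won't overturn your finding.

For the report, you could write: "The strain is serum sensitive after growth in LB, but cells recovered directly from day-five caecal contents multiplied in human serum. Sensitivity returned on subculture and no genetic changes were detected. This is consistent with reversible adaptation to the gut, although protection by caecal material has not yet been excluded."

Update that once the M9 result and controls are in, and tell the safety assessor now. Judge safety on the highest survival. Growth in serum flags a hazard without showing that the strain escapes the gut, so include any blood, liver, spleen and mesenteric node cultures, plus antibiotic susceptibility.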